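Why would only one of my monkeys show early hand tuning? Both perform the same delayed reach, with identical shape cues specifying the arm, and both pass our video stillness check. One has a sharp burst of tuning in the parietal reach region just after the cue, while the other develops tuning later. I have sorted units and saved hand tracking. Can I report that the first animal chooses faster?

First find out whether it twitches. Stillness checks admit small movements, and ones that depend on the instruction can generate a burst resembling fast selection.

In each monkey's accepted trials, decode the instructed arm from hand tracking alone. Use a pre-cue reference, cross-validated linear discriminant analysis over cue and delay, and shuffled labels for comparison. Check each hand's timing against the burst. If only the bursting monkey has predictive motion, label the burst possibly movement-related and rest planning claims on the other. Two animals cannot establish the cause, and tracking misses isometric contraction.

To see what they share, fit demixed principal component analysis to each animal and to the pooled neurons, with cross-validated regularization and about 30 components. Concatenate time courses across conditions and retain pooled components with an absolute correlation of at least 0.6 with some component in each monkey. Reconstruct each animal's centered rates X as FDX, using its retained encoder F and decoder D. Reassess tuning, try nearby cutoffs, and report what was discarded. This also erases real individual differences and keeps shared artifacts.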